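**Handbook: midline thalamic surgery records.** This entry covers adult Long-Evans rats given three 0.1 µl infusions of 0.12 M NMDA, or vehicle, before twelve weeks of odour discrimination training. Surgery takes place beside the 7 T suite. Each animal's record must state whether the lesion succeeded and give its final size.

1. Acquire T2 images one hour after infusion, because successful lesions show their largest bright region then and vehicle shows barely any.
2. Exclude rats below a cutoff calibrated against histology, because little signal suggests failure.
3. Never record brightness as lesion size, because it overestimates roughly fivefold, and inconsistently.
4. Multiply summed NeuN-negative area by section spacing for final size. Glial staining makes low-power cresyl violet tracing miss about half, and more with longer survival.
5. Verify the timing and stain difference in your first batch, because other labs' findings are mixed.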